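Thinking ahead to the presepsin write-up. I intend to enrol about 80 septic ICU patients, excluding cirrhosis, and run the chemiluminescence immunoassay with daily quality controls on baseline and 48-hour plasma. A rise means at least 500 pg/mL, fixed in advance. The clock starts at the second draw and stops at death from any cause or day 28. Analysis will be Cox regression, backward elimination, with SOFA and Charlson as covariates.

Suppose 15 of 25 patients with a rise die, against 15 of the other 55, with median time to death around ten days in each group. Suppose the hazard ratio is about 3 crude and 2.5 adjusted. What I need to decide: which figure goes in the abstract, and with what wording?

The adjusted figure goes in the abstract, with its confidence interval and the raw counts. Draft wording: “Among septic ICU patients alive at 48 hours, a presepsin rise of at least 500 pg/mL was associated with higher mortality to day 28 (15/25, 60%, versus 15/55, 27%; hazard ratio adjusted for SOFA and Charlson scores 2.5, 95% CI to be inserted).”

The adjusted estimate answers the useful question, which is whether a rise carries information beyond severity and comorbidity. The crude value of 3 belongs in the results table. Thirty deaths can reasonably support three predictors, and backward elimination has little room to overfit so short a list, though the wording must name only the covariates actually retained. The threshold was fixed beforehand, and starting the clock at the second draw avoids immortal time bias.

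Similar median times to death do not contradict the hazard ratio, since they describe only those who died. I expect an interval of roughly 1.2 to 5, which supports a prognostic association of imprecisely known size.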